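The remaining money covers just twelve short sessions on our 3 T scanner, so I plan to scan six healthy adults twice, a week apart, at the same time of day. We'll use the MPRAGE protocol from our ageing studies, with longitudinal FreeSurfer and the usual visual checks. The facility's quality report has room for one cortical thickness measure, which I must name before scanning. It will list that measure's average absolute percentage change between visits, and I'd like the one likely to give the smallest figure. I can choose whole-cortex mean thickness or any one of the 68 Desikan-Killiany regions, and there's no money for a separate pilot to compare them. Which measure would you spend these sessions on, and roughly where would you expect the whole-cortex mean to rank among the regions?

Over one week, healthy adults should have almost no structural change, so your figure will mostly reflect measurement variation. Some of that is local, from image noise and small errors in surface placement. Some is shared across the cortex, from motion, hydration, head position or a shift in contrast. The whole-cortex mean cancels much of the local error but keeps the shared part. An individual region generally carries the shared part plus more of its own.

A region could still win if it were unusually insensitive to those shared effects, or thick enough that the same error in millimetres made a smaller percentage. But the thickest candidates, such as entorhinal cortex and the temporal pole, are small and awkward to segment, which should outweigh that advantage. Superior frontal cortex is a more serious rival because it is both large and thick, though it is also exposed to motion and positioning effects. I see no sound basis for backing it in advance.

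The global mean does include the troublesome regions, but they contribute only a small share of its surface. Your matched scan times and longitudinal processing should also limit daily physiological variation and inconsistent surface placement. Neither gives me a reason to prefer a particular region.

Having the best expected value is different from coming first in your data, though. An average absolute change from six people has a sampling uncertainty of roughly a third of its own size. With 68 competitors, several of them large and stable, a few could easily beat the global mean by luck. Those winners would be identifiable only afterwards, and would probably change with another six volunteers, so their success is no use when you must name the measure now.

I would expect the whole-cortex mean to be first or close to it in underlying repeatability, and somewhere around the top five of the 69 measures in your actual results. I am fairly confident of the top ten or so, but would not bet on outright first place. Name whole-cortex mean thickness and run the twelve sessions as planned.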